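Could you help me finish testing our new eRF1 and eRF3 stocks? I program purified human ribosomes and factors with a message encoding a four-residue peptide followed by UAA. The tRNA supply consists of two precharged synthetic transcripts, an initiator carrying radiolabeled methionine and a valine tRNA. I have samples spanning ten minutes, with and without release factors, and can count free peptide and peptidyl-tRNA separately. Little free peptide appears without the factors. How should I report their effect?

The usual approach is to omit the factors and measure the lost signal, and its weakness is that ribosomes sometimes escape the stop codon. With total tRNA and hours of incubation, they can apparently insert an amino acid there and finish a longer, still active reporter. Reports of this are mixed, so anyone using those conditions should check a gel for larger products that withstand RNase.

Your reaction contains only initiator and valine tRNAs, and neither is a plausible reader of UAA. That escape route is closed, and you are measuring release itself. Go ahead with the standard comparison.

1. Subtract background from the free peptide and peptidyl-tRNA counts.

2. At each time, calculate the released fraction as free / (free + tRNA-bound).

3. Confirm that total peptide is comparable between conditions, so that failed synthesis cannot explain the difference.

4. Repeat with independently assembled reactions, plot both time courses, and report initial release rates with their uncertainty.

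If peptide stays on tRNA without the factors and is freed with them, you can report factor-dependent termination.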